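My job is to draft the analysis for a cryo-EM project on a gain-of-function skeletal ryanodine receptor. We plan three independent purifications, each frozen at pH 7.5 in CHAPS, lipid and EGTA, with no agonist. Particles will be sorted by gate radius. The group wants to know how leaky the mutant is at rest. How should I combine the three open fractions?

All three replicates share a concentrated ingredient that nobody intends to vary. Anything so abundant can shift an equilibrium through weak contacts alone, and repetition will faithfully reproduce the shift. I'm reminded of the reductant TCEP, which at millimolar levels can silence a succinate transporter, probably by crowding out the much scarcer substrate.

My candidate is CHAPS, although here the known bias is upward. The preparation encourages opening, probably through the detergent, and a weakened closed state may give way. I could report a huge resting leak, with tight error bars, for a channel that hardly opens in a resting bilayer.

Since a sensitized mutant can be mostly open on these grids while wild type stays closed, I won't call any average a physiological open probability. I'll pair each purification with wild type, matching detergent, buffer, support and processing, and report the paired differences. I'll also request bilayer recordings with 2 mM ATP at 40 nM free calcium, because resting ones hide the difference. Grids and stimulated bilayers should agree in rank, though their values needn't match.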